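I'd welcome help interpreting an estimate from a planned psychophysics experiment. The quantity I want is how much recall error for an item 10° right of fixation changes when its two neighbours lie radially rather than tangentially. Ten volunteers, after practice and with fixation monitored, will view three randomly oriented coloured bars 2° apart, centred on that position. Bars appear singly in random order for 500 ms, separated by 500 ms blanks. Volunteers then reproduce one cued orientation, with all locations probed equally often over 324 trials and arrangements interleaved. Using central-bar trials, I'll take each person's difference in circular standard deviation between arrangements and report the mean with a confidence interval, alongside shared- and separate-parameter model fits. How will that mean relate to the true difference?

Let's count what goes into the estimate. Of 324 trials, a third probe the central bar, leaving 54 per arrangement per person. If recall SD is roughly 20°, each SD has a sampling error near 2°, and each person's difference near 3°. Across ten people that becomes about 0.9°, giving a 95% interval of roughly ±2°. Occasional guesses and real individual differences could widen it to ±3–4°.

Does dropping the flanker trials hide anything? The flankers might have their own effects, but our target is the item at 10°, and the central bar is the only one there in both arrangements. The radial flankers sit at 8° and 12°, so including them would mix in eccentricity and change the question. Since all locations are probed equally, volunteers also have no incentive to favour the centre.

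Could the measure itself distort the difference? Circular SD is slightly underestimated with 54 trials, by roughly a couple of percent, but that mostly cancels between arrangements. It becomes unstable near pure guessing, and three bars seen for 500 ms each should leave practised observers well clear of that. We just need to double the orientation angles for the calculation and halve the result.

What about timing? A 2° spacing is well inside the roughly 5° radial crowding zone, but 500 ms blanks outlast ordinary perceptual crowding. That makes the true difference likely to be small, without biasing our measurement of it. Random order balances recency across arrangements.

So the mean should be an approximately unbiased estimate of the true radial-minus-tangential difference for this sequential task, typically within a degree or two. If it lands near zero, the interval tells us how large an effect we can exclude. The model fits are supporting evidence, and a win for shared parameters wouldn't establish an exactly zero difference.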